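Dear student,

Colony PCR is supposed to tell you whether bacteria have taken up your plasmid. In the Bacillus strain WB800N, however, backbone primers can find vector remnants left in the chromosome during the strain's construction. Running the untransformed host should expose the false signal.

A repaired virus is likewise supposed to show what its mutant partner would do with the gene restored. But purification and passage can separate the two at many other sites, creating or hiding a phenotype. In each case, the written genotype omits part of the stock's history.

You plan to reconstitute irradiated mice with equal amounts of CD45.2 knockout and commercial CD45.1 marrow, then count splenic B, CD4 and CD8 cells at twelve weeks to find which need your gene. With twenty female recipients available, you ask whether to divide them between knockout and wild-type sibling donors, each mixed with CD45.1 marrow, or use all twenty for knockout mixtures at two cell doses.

The second design trusts a catalogue description to guarantee normal behaviour. Whatever else that line has inherited would enter your result at both doses, just as the remnant DNA enters every PCR. Your two donors resemble the viral pair, although sequencing wouldn't tell you how they compete.

We know these backgrounds can be unequal. After mature cells are transferred into CD45.2 Rag1−/− hosts, wild-type CD45.1 CD8 cells can lead wild-type CD45.2 cells two- to tenfold, inexplicably, while CD4 and B cells remain even. Don't carry those figures over to marrow, where the reported biases differ and include one favouring CD45.2 B cells. That could hide a true B cell defect.

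Choose the first design, since balance in one lineage cannot certify another, and a lone CD8 deficit would prove nothing about your gene. Use ten recipients per group, with one competitor pool and the same irradiation, dose and harvest. Calculate log2 changes from the input ratio, and subtract the sibling mean from the knockout mean separately for every lineage.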